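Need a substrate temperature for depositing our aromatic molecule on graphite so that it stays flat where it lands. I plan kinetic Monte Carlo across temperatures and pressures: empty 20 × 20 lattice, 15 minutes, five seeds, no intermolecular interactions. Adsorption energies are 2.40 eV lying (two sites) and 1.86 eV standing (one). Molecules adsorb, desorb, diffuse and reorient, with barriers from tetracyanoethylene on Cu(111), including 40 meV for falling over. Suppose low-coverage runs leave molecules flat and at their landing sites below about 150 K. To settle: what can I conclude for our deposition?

The first thing to work out is what sets that 150 K. Your adsorption energies make desorption negligible there, and the 0.54 eV preference for lying, together with a 40 meV falling barrier, makes molecules flatten almost immediately. Staying at the landing site depends on the diffusion barrier. With a typical prefactor of 10¹³ per second, avoiding a hop for 900 seconds requires a barrier of about 37 kT, or roughly 0.5 eV at 150 K.

That barrier belongs to the borrowed surface. Tetracyanoethylene accepts charge from copper and bonds through its nitrile groups at specific sites. Graphite holds an ordinary aromatic mainly by dispersion, which can bind it strongly while varying very little from site to site. Lateral barriers are typically of the order of 10–100 meV, depending on the molecule. Your threshold scales with the barrier, so this mismatch is large enough to overturn it. Even at 100 meV, a molecule would hop billions of times per second at 150 K.

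The idealized lattice also hides what happens next. Real graphite has steps and defects that catch mobile molecules, and real aromatics attract each other. Omitting those features is tolerable for sparse, frozen molecules, but once they move, you should expect decorated steps and, with sufficient coverage and attraction, islands. Further seeds or pressures will not reveal that.

You can conclude only that a molecule with those copper-derived barriers freezes below 150 K. On graphite at that temperature, yours will probably lie flat, as face-on contact favors, but will not stay where it lands. The barrier range above gives rough immobilization temperatures of 3–30 K, so plan for liquid-helium cooling. Obtain a dispersion-corrected diffusion barrier for your molecule on graphite, rerun with it, and check a sparse deposit by STM without warming. If you cannot cool that far, you will need anchoring sites or a more strongly corrugated substrate.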